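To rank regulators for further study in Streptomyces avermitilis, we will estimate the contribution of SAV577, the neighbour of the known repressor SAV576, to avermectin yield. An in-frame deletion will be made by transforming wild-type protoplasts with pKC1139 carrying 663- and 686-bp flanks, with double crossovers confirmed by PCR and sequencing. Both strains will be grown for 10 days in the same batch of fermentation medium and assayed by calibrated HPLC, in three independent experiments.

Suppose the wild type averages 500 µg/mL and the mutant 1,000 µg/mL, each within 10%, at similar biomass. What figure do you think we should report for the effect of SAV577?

The first place the extra yield could come from is the strain construction. Protoplast regeneration and the temperature shift used to lose pKC1139 can throw up variants, and Streptomyces chromosomes are prone to rearrangements that sequencing the locus won't reveal. To explain your result, though, a stray change would have to add about 500 µg/mL without altering growth. Such changes more often reduce production or leave it alone, so an accidental doubling is much less likely than an effect of the regulator you removed.

The deletion could also lower expression of SAV576, so that you credit SAV577 with its neighbour's repression. That would require substantial damage to SAV576 or its control sequences. An in-frame deletion leaves no cassette to disturb transcription, and sequencing checks the junctions, so this is unlikely unless the removed segment contains a neighbouring promoter element. Any change in SAV576 caused by the absence of the SAV577 protein is properly part of the effect you are measuring.

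Following the product onward, avermectin stays mostly in the mycelium and reaches the HPLC through solvent extraction, as several related components. Some may be left in the pellet, but with similar biomass, the same extraction and the same peaks counted, proportional losses cancel in the ratio. Recovery would have to differ twofold to create this result, and about 1 mg/mL is well within what the usual methanol extraction can dissolve.

I'd report that deleting SAV577 raises avermectin yield about twofold, an increase of about 100%, from 500 to 1,000 µg/mL under these conditions. The extremes of your 10% spread give roughly 1.6 to 2.4-fold, which is a range and not a confidence interval. That is sufficient to rank SAV577 as a substantial negative regulator, whether direct or indirect, with complementation a natural part of the follow-up.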